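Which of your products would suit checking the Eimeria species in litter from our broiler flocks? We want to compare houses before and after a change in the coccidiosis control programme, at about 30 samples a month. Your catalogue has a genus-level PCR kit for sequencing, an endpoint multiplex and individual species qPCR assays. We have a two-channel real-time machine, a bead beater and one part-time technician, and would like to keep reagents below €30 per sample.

I'd choose the individual species qPCR assays. Most broiler houses carry several Eimeria species, and a programme change often shifts their amounts without eliminating any, so you need quantitative results. Start with E. acervulina, E. maxima and E. tenella, the main concerns in broilers.

Run each species separately, with an internal amplification control in the second channel if the assay supports it, and check that the dyes match your machine. Three species in duplicate for 30 samples means 180 wells, or three 96-well plates a month with standards and controls. Batched, that should take your technician roughly three to four days including sample preparation.

Allowing about €6 to €8 for extraction and eight or nine reactions per sample including controls, you need to pay below about €2.40 per reaction with master mix. These are planning figures, so check them against a current quote. If it's tight, move to single wells once repeatability is established.

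The endpoint multiplex is better if presence or absence is enough, and is your fallback if qPCR exceeds the budget. It's also useful on a few pooled samples before and after the change, to see whether other species deserve a qPCR assay. I'd reserve the genus-level kit for unexplained results, since mixed species give unreadable Sanger traces and need deep sequencing.

For each house, pool about 20 pinches of litter along a fixed route and mix thoroughly. Concentrate oocysts from a weighed portion by salt flotation, wash them, then bead-beat to break their tough walls. Use a soil or stool extraction kit to remove inhibitors, and report copies per gram. A McMaster count on the same material is a cheap cross-check.

Sample at the same bird ages, say 21 and 28 days, ideally over two or more flocks on each programme. If you're introducing a live vaccine, add day 14 because shedding peaks earlier. These assays won't separate vaccine from field strains, so interpret them alongside lesion scores and performance.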